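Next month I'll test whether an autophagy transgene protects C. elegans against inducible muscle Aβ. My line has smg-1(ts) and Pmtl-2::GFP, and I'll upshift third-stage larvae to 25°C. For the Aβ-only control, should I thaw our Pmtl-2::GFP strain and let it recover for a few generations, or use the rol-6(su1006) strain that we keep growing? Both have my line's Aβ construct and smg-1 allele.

Look at what else you would be swapping when you choose between those controls. They are tracked by different visible traits, and a trait added for bookkeeping need not be biologically neutral. If it moves the baseline, every effect measured from that baseline is wrong by the same amount.

With the growing stock, your baseline would probably be too late. Modest protection from autophagy could disappear, and a transgene that did nothing could even look harmful.

This is because Rollers become paralyzed later than intestinal GFP animals expressing the same construct, for all their awkward crawling. The pattern is reproducible in the few strains examined, though it remains unexplained and needn't mean healthier muscle. Paralysis times should be compared only between strains with a common marker, so thaw the GFP control.

Begin your pilot 12 hours after upshift and score every two hours, as a timetable inherited from the Rollers may start too late. Then do three or more runs, each with over 100 worms per genotype spread across three populations, and measure protection as the delay in 50% paralysis relative to the thawed strain.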